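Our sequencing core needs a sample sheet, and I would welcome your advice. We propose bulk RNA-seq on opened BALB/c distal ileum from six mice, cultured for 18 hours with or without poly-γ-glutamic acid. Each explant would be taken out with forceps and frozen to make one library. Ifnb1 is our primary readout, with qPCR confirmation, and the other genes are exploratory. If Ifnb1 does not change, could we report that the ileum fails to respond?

Those libraries could not support that statement. Explants can lose villi to the medium, and with this stimulus and timing, Ifnb1 rises in the lost villi. The wall and Peyer's patches that your forceps retrieve show no clear rise. Deeper sequencing cannot restore material left in the plate.

Start with 1-cm segments, and record which have a patch. Within each mouse, assign treatment and control to segments of the same type. Villi from either type respond, but a patch on the segment goes with a stronger response.

At 18 hours, wash the explant and well gently with cold PBS and pool the washes with the medium. A reasonable starting spin is 5 minutes at 500 × g and 4 °C, with microscopy on a spare well to see that it collects the villi. Lyse each pellet immediately, and homogenize its explant separately. Before making libraries, compare pellet RNA amount and integrity between arms, in case treatment affects shedding or survival.

Sequence both fractions, since your exploratory genes need not follow Ifnb1. Estimate the treatment effect within each fraction and segment type, accounting for mouse. For the qPCR, take ΔCq as target Cq minus reference Cq, and fold change as 2^−(treated ΔCq − control ΔCq).

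Should the expected pattern appear, you could safely write, "At 18 hours, Ifnb1 was induced in shed villi but not clearly in residual tissue, most likely because the responsive cells departed with the villi." Deleting "most likely" would go too far. You may also suggest that detachment could aid the response by giving the polymer access to the villus interior. Avoid saying that patches cannot induce Ifnb1, as they do so more strongly than villi early in murine norovirus infection.

Send the core a sheet with two libraries per explant, and judge responsiveness only after reading both.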